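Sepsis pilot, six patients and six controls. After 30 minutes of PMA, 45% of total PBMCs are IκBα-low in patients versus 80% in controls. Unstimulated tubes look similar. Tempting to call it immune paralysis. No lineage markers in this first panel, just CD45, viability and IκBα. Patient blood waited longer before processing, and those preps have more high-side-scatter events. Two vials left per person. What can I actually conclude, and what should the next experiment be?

You can conclude that a smaller fraction of cells in the patient preps is IκBα-low after PMA, but you can't yet call it immune paralysis. My first bet is a different cell mixture. Essentially all healthy T and B cells lose IκBα after 30 minutes of 50 nM PMA, while monocytes shift little, so your readout may largely track the lymphocyte fraction, which often falls in sepsis.

Both sepsis and delayed processing also put low-density neutrophils into the PBMC layer, and they are CD45-positive with high side scatter. If they or extra monocytes stay outside your IκBα-low gate, an extra population making up about 44% of events would turn 80% into 45% with no change in the other cells. The delay could also blunt signaling directly, and a real defect remains possible.

Before thawing anything, regate the existing files on live, single, CD45-bright, low-scatter lymphocytes. Expect nearly all to respond in controls. If the gap closes, composition is the likely explanation. Also plot each person's response against processing delay and high-scatter fraction.

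Next, use one vial per person with viability, CD45, CD3, CD19, CD14, CD66b, HLA-DR and IκBα, adding CD56 if there is room. Test the panel and stimuli on spare healthy cells first, since fixation and permeabilization damage some epitopes. Thaw patients and controls together, record recovery and viability, and rest for one to two hours. Run vehicle, your current PMA condition and 100 ng/mL LPS in serum-containing medium for 30 minutes, with about 500,000 cells each. Add 15 minutes of LPS if numbers allow. LPS matters because classic immune paralysis involves reduced monocyte responses to receptor stimulation, which PMA bypasses.

Compare responses within each lineage, judging lymphocytes by PMA and monocytes by LPS. Equal responses would point to composition, whereas weak monocyte LPS responses with low HLA-DR would be consistent with paralysis. Neutrophils survive freezing poorly, so thawed counts will underestimate the original contamination.

Alongside this, split blood from three or four healthy donors, process it immediately or after your longest patient delay, and freeze it as usual. If waiting reproduces the defect, you need new samples with matched handling. If it doesn't, and the patient defect holds within monocytes, spend the last vial on intracellular TNF after four hours of LPS with brefeldin A.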